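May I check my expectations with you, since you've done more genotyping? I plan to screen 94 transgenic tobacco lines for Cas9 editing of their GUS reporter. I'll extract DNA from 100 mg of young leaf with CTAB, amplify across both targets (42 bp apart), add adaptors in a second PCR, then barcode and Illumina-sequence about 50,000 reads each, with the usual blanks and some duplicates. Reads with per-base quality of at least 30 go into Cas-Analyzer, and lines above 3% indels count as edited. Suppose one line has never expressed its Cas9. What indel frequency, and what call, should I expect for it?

With no Cas9 ever expressed, any indel reads must come from the procedure, so the question is whether it could produce 3%, or about 1,500 of 50,000 reads before filtering.

I would first consider polymerase and sequencing errors. Repeated PCR accumulates mistakes, and the Q30 filter cannot remove them because a miscopied molecule can be sequenced perfectly. However, both polymerase and Illumina errors are mainly substitutions, which Cas-Analyzer does not count as indels. Slippage becomes substantial in long homopolymers or tandem repeats, which ordinary GUS coding sequence is unlikely to present. Carryover of CTAB, salts or leaf phenolics mainly lowers PCR yield, and 100 mg of young leaf supplies ample template, so one early error should not take over the library.

The other plausible source is real edited sequence from neighbouring lines. Amplicons are unmarked until barcoding, and a product lacking the 42 bp between the targets could amplify slightly better. Index misassignment can also move reads between samples, but typically at roughly tenths of a percent or less. Reaching 3% against this line's own abundant GUS template would take a substantial contamination event, which your blanks and duplicates help to detect and which I would not expect with ordinary care.

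You should expect an indel frequency close to zero, roughly 0.1% or less up to a few tenths of a percent, corresponding to tens or perhaps a couple of hundred reads. That is comfortably below your threshold, and the line should be correctly called unedited.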